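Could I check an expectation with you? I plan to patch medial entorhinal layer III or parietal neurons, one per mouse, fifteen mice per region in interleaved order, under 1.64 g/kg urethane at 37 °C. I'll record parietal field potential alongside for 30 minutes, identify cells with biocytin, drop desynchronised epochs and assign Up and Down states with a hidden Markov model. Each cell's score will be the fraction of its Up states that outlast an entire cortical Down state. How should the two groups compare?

Under urethane, neocortical neurons move between Up and Down states largely together, so a parietal cell should follow the nearby field closely. Medial entorhinal layer III neurons also receive this rhythm, but can stay depolarised after cortical drive stops, bridging a Down state and continuing into the next cycle. The proposed score captures that behaviour.

Urethane does more than immobilise the animal, since its depth changes the length of Down states, and shorter ones are easier to bridge. To manufacture a regional difference, however, depth would have to differ substantially and consistently between groups. A common dose, controlled temperature, interleaving and removal of desynchronised epochs make that unlikely. Parietal cells should also follow their local rhythm whatever its speed. Depth should mainly add scatter among entorhinal cells, and the recorded Down-state durations will show whether the groups match.

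The pipette also dialyses the cell, and its solution, including biocytin, can alter calcium buffering and excitability. Erasing the contrast would require persistence to disappear early in most recordings. With an ordinary potassium-based solution and usual biocytin concentrations, that is unlikely over 30 minutes, particularly as the surrounding network remains intact. Comparing early and late segments would expose any rundown.

Finally, the hidden Markov model could label a brief field fluctuation as a Down state, or smooth over a short cellular one, creating a false skip. With clear slow oscillations, this should contribute roughly a few percent at most and affect both groups.

The medial entorhinal layer III group should therefore score clearly higher. As a rough expectation, one or two in ten of its Up states will outlast an entire cortical Down state, with considerable variation between cells, while parietal scores should lie between zero and a few percent.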